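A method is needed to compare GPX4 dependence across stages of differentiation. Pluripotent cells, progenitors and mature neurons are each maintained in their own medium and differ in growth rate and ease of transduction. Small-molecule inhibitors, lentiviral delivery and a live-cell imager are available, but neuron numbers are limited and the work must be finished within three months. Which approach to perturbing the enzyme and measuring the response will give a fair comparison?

I would use acute RSL3 dose curves in a shared assay medium, with death measured by live imaging. This avoids differences in transduction, minimises the influence of growth rate and needs few neurons.

Rinse cells into a common base without vitamin E or 2-mercaptoethanol, with matched selenium and only each stage's essential growth factors. Dilute the drugs in it too. Even with antioxidant-free B-27, 2-mercaptoethanol can protect against RSL3 and make a stage look resistant. This does not hold in every culture, so check with a curve with and without it, especially if any stage needs it. First confirm that all stages tolerate the shared medium for 24 hours, and remove ROCK inhibitor a day beforehand. In 384-well plates, run eight threefold dilutions from 3 µM in triplicate, with vehicle and 1 µM liproxstatin-1 rescue controls. Image a dead-cell dye such as SYTOX Green every two hours for 24 hours, then permeabilise to count total cells. Compare EC50s for rescuable death across three independent differentiations.

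Because RSL3 also hits other selenoproteins, confirm the ranking with ML210 and blot for GPX4. Test two densities of the dividing cells, as crowding protects. If a stage cannot tolerate the shared medium, compare adjacent stages in a medium both accept.

Inducible CRISPR interference, introduced before differentiation, is more specific and suits a longer project, but silencing and unequal protein turnover make it risky in three months. For quicker genetic support, use lentiviral knockout in progenitors kept on liproxstatin-1, then withdraw it.

Start staggered differentiations now, and optimise on progenitors while the neurons mature in their assay plates.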